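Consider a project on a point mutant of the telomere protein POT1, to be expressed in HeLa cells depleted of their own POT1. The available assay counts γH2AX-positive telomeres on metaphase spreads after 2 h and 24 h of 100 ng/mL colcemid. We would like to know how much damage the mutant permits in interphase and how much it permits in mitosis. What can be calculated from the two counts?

Write the early count as E = I + M, where I is damage inherited from general interphase exposure and M is damage arising around or after mitotic entry. With a late count L, the difference is L − E = (L − I) − M. Thus E measures interphase, and the difference captures all subsequent gain, only if M is negligible. A spread supplies just the sum.

That condition fails for introduced TRF2 Ser62 mutants in one TRF2-depleted human fibroblast line, which protect interphase telomeres yet allow foci at 2 h. Whether it fails for POT1 in HeLa cells isn't established, so interphase needs its own measurement.

Count telomeric γH2AX foci in untreated nuclei, with unrescued depleted cells as the positive control and undepleted cells to show the normal rise in spreads. Nuclei resolve telomeres differently, so their count cannot simply replace I. Instead, compare mutant with wild-type rescue within each assay. An excess in spreads alone means E cannot represent interphase.

Accordingly, judge interphase protection from nuclei, and state E and L individually.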